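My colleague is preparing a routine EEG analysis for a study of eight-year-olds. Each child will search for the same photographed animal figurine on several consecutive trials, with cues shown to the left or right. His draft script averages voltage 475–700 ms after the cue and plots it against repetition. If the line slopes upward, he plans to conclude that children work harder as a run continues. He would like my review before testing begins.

Base the effort claim on response time, accuracy and contralateral delay activity (CDA), the index of visual memory storage. In adults, repeated search for a photographed object makes late voltage less negative while performance improves and CDA shrinks, so an upward slope alone cannot establish harder work.

For children, presume neither a rise nor a decline. Inspect polarity and topography, and score the N2, N400 and late windows separately. Relabel the plot as voltage change, and add behaviour and CDA by repetition to the script before the first child is tested.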